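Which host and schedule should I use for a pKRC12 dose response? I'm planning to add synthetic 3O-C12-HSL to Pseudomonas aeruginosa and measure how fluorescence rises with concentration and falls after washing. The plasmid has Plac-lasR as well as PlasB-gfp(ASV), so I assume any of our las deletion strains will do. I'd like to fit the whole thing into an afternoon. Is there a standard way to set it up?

Pick a ΔlasI strain that still has its chromosomal lasR, and allow much more than an afternoon.

Having lasR on the plasmid doesn't guarantee a working receptor. With pKRC12 in strain PUPa3, the lasI mutant detects 10 nM signal, but the lasR mutant shows no detectable fluorescence even at high concentrations. A weak lac promoter or a damaged cassette might be responsible. Experience is mixed across labs, and the cassette on this backbone complements some clinical lasR mutants, so test your own combination.

**Start with the host.** Put the reporter into ΔlasI and any lasR deletion you hope to use. Give each signal or solvent alone, and track fluorescence and OD for at least six hours. If only ΔlasI lights up, use it. If you can't do without the deletion, sequence the cassette and then try a promoter known to work in that host.

**Next, find the range.** Use half-log steps from about 1 nM to 10 µM, going higher if the curve hasn't flattened. Then fill in around the midpoint. Sensitivity varies widely between setups for reasons that remain unsettled, so 1 µM isn't automatically saturating.

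**Give induction time.** Six hours or more works in PUPa3, where low doses switch cells on later and early scoring makes them look less sensitive than they are. Report brightness and the fraction of cells ON. Log growth as well, because the cell cycle is about twice as long at 1 µM as at 10 nM.

**Finally, time the decline.** The ASV tag suggests quick clearance, but PUPa3 stays bright for around five hours after 1 µM is removed and needs many more to fade. After 10 nM, the hold is only about an hour. Wash cells from both ends of your range into signal-free growth medium, follow them overnight or longer, and use their actual return to baseline to schedule any further dose.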